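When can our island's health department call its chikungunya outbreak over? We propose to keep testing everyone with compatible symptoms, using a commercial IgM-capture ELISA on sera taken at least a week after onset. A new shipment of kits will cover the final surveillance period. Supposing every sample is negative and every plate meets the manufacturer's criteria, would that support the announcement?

Not by itself, because a faulty shipment could produce exactly the same record. The original Abcam chikungunya kit shows how. Its controls turn positive even when antigen or detection antibody is left out, and lots with weak detection antibody give valid plates on which real cases read negative. With another product, treat that as a risk to rule out. It is especially easy to overlook when everyone expects cases to disappear.

Get independently confirmed chikungunya IgM sera, perhaps from earlier in your outbreak. Before switching shipments, make sure each new lot detects several of them, from faintly to strongly reactive. One success is too little, as some kits find a single known positive while missing the majority.

Then carry one confirmed serum through every surveillance run. Whenever it fails to come up positive, treat that run's negatives as unresolved and repeat them with a different lot or assay, regardless of the manufacturer's criteria.

Count a week as free of laboratory-detected cases only if the lot, your serum and the kit controls all passed. Postpone the announcement until the whole surveillance period meets that standard.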